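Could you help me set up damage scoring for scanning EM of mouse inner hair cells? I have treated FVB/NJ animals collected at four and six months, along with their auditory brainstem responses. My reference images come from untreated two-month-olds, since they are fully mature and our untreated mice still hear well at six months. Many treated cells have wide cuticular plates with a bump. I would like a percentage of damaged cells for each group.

In wild-type FVB/NJ mice, the inner hair cell cuticular plate can enlarge and form a small knob by about four months, even while hearing remains good. By six months it may overlap supporting cells. Your young reference could therefore turn ordinary aging into apparent treatment damage.

The most important addition is untreated mice at four and six months, imaged at the same cochlear positions and angle. Record apical area and knobs separately, and let those animals define normal for each age. The age change is known from only one colony, so these controls also show whether yours has it.

Where a treated cell's bulge remains ambiguous, surface pictures will not settle it. Examine radial sections by transmission EM. A uniformly dense plate fits normal aging, whereas a broken plate or one pushed to the cell border indicates pathology.

Then calculate 100 times affected cells divided by cells examined, separately for plates and bundles. Plot each against the loss of response amplitude at the corresponding frequency, because plate shape and hearing need not change together.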